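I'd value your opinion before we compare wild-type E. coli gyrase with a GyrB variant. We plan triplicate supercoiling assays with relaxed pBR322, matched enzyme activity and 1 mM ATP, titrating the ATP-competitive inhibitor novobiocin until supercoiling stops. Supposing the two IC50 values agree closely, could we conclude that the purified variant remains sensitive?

You would be judging by a midpoint, which is relative to each enzyme's own range, and relative measures can hide a shrinking reference. A yeast repair assay, for example, can flatter a mutant when the control colony count used as its divisor drops.

The equivalent trouble with gyrase needs a poison, a drug that works by stabilising cleaved DNA. A variant can then keep reassuring half-maximal concentrations while its maximal cleavage collapses, making it resistant.

Novobiocin, however, acts by competing with ATP. It is a catalytic inhibitor, so there is no drug-induced cleavage plateau to lose, and the inhibition you are measuring is the effect that matters. Run the titrations as planned and compare IC50s with their replicate uncertainty. If they agree, report that the variant enzyme retains wild-type sensitivity to novobiocin under your assay conditions.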